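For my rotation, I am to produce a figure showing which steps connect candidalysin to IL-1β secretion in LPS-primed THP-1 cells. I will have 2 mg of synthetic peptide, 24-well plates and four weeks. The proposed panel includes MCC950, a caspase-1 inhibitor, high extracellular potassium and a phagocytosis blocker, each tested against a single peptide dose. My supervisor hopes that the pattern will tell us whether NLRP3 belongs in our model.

I should run the panel at about 1 µM, from a stock made in neat DMSO. Adding 453 µL to 1.5 mg gives 1 mM and leaves 0.5 mg to compare in water.

The usual water preparation is particulate and some tenfold weaker at killing these cells. At 10 µM, its IL-1β output falls when NLRP3, caspase-1 or potassium efflux is blocked. None of those interventions reduces the output at 1 µM from DMSO, so solvent could reverse three of my four answers. Blocking phagocytosis lowers both and wouldn't alert me.

Since labs don't all get the same result, week one goes to checking this lot. I'll inspect 10 µM samples of each against vehicle at 200×. Next come three-hour, serum-free exposures to 0.1, 1 and 10 µM, all containing 1% DMSO, with IL-1β and LDH as readouts. Duplicate wells get a one-hour pretreatment with 2 µM MCC950, validated against nigericin.

NLRP3 goes into our model of the dissolved peptide only if that inhibitor works against a preparation with no microparticles.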